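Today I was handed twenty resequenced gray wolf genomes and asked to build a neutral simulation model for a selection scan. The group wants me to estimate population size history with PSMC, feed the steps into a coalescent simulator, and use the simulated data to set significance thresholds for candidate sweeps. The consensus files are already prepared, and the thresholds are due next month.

My thresholds will inherit any false recent boom in these curves. I could split the first interval everywhere, but that can plant a spike in one wolf while clearing another's. So I need three matched runs per wolf: `4+25*2+4+6`, `2+2+25*2+4+6` and `1+1+1+1+25*2+4+6`. I can't skip the unsplit one, because the other two could agree on an artifact. I'll divide each recent interval's size by its taller neighbor's and take forward the run with the mildest isolated spike, leaving broad rises unpenalized. Different wolves may well need different patterns.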